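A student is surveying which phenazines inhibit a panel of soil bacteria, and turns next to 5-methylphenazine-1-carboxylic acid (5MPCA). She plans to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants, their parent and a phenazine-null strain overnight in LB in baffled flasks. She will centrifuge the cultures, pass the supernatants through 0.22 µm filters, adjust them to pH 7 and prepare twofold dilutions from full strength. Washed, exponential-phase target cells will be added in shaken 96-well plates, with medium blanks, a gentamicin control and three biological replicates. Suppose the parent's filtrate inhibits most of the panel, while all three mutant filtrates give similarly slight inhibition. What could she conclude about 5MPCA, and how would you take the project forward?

It helps to start with what each strain should make. PhzM methylates phenazine-1-carboxylic acid (PCA) to 5MPCA, which PhzS converts to pyocyanin. The phzS mutant is therefore the intended 5MPCA source, and the phzM mutant is its natural comparator. Their similar, weak effects invite the reading that 5MPCA is inactive.

Several explanations for weak inhibition seem unlikely. Sequencing makes a strain mix-up improbable, neutralisation removes pH differences, and the parent filtrate shows that the assay can detect inhibition in spent LB. The slight shared effect also appears in the null strain, so it probably reflects nutrient depletion or other secreted products.

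The harder question is whether the targets ever met 5MPCA. It is a reactive, short-lived intermediate that is normally passed promptly to PhzS. When that step is blocked, it can be reduced or react with amines, giving red derivatives such as aeruginosin A. An aerated overnight culture in amine-rich, increasingly alkaline LB gives it ample opportunity to disappear before filtration, though results on how much 5MPCA phzS mutant supernatants contain are mixed across labs. Pyocyanin is much more stable, so the parent filtrate would still work, as would gentamicin. Neither the genotype nor a red colour would establish that intact 5MPCA reached the wells.

I would conclude that the parent's activity probably comes from pyocyanin and that 5MPCA remains effectively untested, since I think a false negative from decay is a serious risk. I would make two changes. First, replace filtrates with continuous exposure, growing the targets close beside live phzS cells on agar, with the phzM and null strains as comparators. Second, check for intact 5MPCA in that agar by prompt LC-MS before interpreting any negative. Inhibition specific to the phzS mutant would implicate 5MPCA or its products, while no inhibition despite measurable exposure would argue against activity at that concentration.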